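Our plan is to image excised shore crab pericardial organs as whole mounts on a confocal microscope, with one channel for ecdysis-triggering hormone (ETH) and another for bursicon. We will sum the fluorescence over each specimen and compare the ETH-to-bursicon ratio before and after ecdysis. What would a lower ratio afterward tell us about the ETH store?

Summed fluorescence counts only mounted tissue. If a specimen retains fraction e of the organ's ETH signal and fraction b of its bursicon signal, then:

Observed ratio = whole-organ ratio × e/b.

ETH boutons crowd beside the branchiocardiac veins, while bursicon extends widely. Tearing off those regions could therefore make e much smaller than b and imitate release.

Check the anatomy in transmitted light, independently of ETH brightness, and retain only complete mounts. Use the two channels to test whether bursicon would track that loss. Without verified mounts at both stages, report fluorescence and claim no depletion, even with constant bursicon.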